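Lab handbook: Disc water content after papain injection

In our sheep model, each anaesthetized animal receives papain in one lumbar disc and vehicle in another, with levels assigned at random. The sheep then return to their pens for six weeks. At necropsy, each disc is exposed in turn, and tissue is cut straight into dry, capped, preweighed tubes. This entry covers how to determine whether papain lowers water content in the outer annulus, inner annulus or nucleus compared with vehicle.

Compare papain discs directly with vehicle discs from the same sheep.

That comparison can mislead when discs are stripped of surrounding tissue and left to swell in culture medium. The control outer annulus may take up water, making a treated disc look dehydrated at its native water content. Such experiments need fresh, day 0 discs to show which group moved. Our discs stay in the living animal until sampling and never enter a bath, so culture swelling cannot explain a gap.

1. Sample both discs at the same necropsy, alternating between sheep which treatment comes first. This keeps recent loading and exposure to air comparable.

2. Cut about 50 mg each of outer annulus, inner annulus and nucleus. Keep them separate, because their water contents differ and pooling could hide a local effect.

3. Weigh immediately, because small pieces lose water quickly. Confirm on the necropsy sheet that nothing was soaked. Reports of swelling vary between labs, so anyone adding a bath should first check its effect against fresh tissue.

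4. Lyophilize to constant mass, since residual moisture would count as solid. Calculate water (%) = 100 × (wet − dry)/wet.

5. Calculate papain minus vehicle for each sheep and region, which accounts for differences between animals. Report the mean differences with confidence intervals adjusted for the three comparisons.

6. Measure glycosaminoglycan in the dried pieces to confirm that the enzyme acted. Water content alone is an insensitive measure of matrix damage.

If a region's interval lies wholly below zero, report that papain lowered its water content relative to vehicle. No additional group is needed to answer this question.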